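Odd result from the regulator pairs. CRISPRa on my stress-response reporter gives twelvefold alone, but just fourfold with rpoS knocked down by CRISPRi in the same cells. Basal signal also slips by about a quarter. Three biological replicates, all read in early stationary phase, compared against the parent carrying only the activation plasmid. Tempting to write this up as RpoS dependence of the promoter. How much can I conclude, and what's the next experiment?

You can conclude that activation is lower in the strain carrying the rpoS guide, but not yet that the promoter depends on RpoS. Your comparison changes both RpoS levels and the number of guides sharing dCas9, and competition alone could turn twelvefold into fourfold. Any added plasmid or antibiotic is another difference. The basal drop is suggestive, since competition shouldn't affect an unactivated reporter, but 25% could also come from burden or a shift in growth phase.

Next, compare the rpoS guide with a non-targeting guide in the identical backbone and scaffold, each with an on-target or off-target activating guide. Run those four strains plus your parent, with at least three biological replicates. If the non-targeting guide also gives about fourfold, the loss comes from competition or burden. If it stays near twelvefold, the effect is specific to the rpoS guide. An intermediate value suggests both, and the non-targeting strain becomes your proper baseline.

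If you do see competition and you activate with an MS2 scaffold RNA and MCP-SoxS, put the rpoS and control spacers on that same scaffold. A plain sgRNA seems to capture dCas9 more effectively, and the MS2 version should still repress when bound downstream of the promoter. This doesn't matter in every setup, so recheck knockdown and see whether activation recovers with the non-targeting guide. Weaker repression-guide expression or slightly more dCas9 can also help.

Follow OD and fluorescence from exponential into stationary phase, because RpoS rises steeply around your reading point and small timing differences matter. Report background-subtracted basal and activated signals separately, as a promoter can need RpoS without its fold activation changing. Confirm the knockdown by qPCR of rpoS and a known target such as osmY or katE. A drop of hydrogen peroxide on a colony is also a handy check that your parent has working RpoS, since some lab strains don't and they bubble weakly.

For the write-up, the cleanest evidence is the reporter in wild type, an rpoS deletion and the complemented deletion, with and without CRISPRa. Include an RpoS-independent CRISPRa reporter to catch general effects on the activation machinery. A loss specific to your promoter that complementation restores would justify calling it RpoS-dependent. Claiming direct recognition would take more, ideally in vitro transcription with RpoS holoenzyme.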